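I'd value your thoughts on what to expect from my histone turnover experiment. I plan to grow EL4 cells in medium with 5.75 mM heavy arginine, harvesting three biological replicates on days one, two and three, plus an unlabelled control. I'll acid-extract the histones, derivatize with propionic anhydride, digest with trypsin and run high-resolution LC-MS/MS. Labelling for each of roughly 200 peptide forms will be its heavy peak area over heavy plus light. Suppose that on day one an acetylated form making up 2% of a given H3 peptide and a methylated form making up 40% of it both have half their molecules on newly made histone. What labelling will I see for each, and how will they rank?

Propionylation blocks the lysines, so trypsin cuts after arginine, and each peptide from newly made histone carries a heavy arginine. The heavy and light versions of a given form are chemically alike, so they derivatize, elute and ionize together. Your readout is then a ratio taken entirely within that form.

Could the twentyfold difference in abundance leak into that ratio? Take 1,000 copies of the peptide. The acetylated form gives 10 heavy and 10 light, while the methylated form gives 200 and 200. Abundance multiplies the top and bottom equally and cancels, as does any difference in ionization efficiency. It would matter if the rarer peaks were near the detection limit, but 2% of an H3 peptide in a histone extract is ordinarily well within range at high resolution, and an even split keeps both peaks measurable.

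So you should see about 50% labelling for each on day one, and they will tie within replicate error. The acetylated form may scatter a little more, but neither should rank consistently higher.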